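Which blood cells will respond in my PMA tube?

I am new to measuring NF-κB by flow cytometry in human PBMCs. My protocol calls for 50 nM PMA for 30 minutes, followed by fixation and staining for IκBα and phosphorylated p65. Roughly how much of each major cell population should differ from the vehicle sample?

Essentially all T cells and B cells should respond, while monocytes should show no robust change. You might expect only some T cells to respond because cytokine protocols pair PMA with ionomycin. However, PMA switches on protein kinase C, which is enough for this early NF-κB signal.

Overlay each lineage on its own vehicle sample, and look for whole peaks moving toward less IκBα and more phospho-p65. If many T cells stay put, troubleshoot the reagent, temperature and fixation. The pattern comes from limited work on overnight-cultured cells, so confirm it in your preparation.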